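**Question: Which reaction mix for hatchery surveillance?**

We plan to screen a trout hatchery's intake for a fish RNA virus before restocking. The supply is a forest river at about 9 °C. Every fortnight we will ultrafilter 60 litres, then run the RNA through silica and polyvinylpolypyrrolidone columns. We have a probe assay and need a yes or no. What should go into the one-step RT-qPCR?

**Best answer**

Your decision rests on a negative from a heavily concentrated natural sample. Purification seldom removes everything, and leftovers that hinder the detecting enzymes make a little target look like none. Veterinary labs face this with cat faeces, where kit-purified DNA can retain enough inhibitors to hide parasites.

For you, the leftovers would be humic substances from the forest floor. They could erase a weak signal and persuade you to stock fish in contaminated water.

The standard advice is bovine serum albumin (BSA), but in such extracts it may improve the threshold cycle by one or less. T4 gene 32 protein can improve it by 5–8. That is thinly documented and other labs have had mixed outcomes, so verify it with your virus.

Per 25 µL reaction, allow 0.0625 µL of 10 mg/mL gene 32 protein (25 ng/µL final) and 0.5 µL of 20 mg/mL non-acetylated BSA, added in bulk. Use 5 µL of template. Compare neither, each and both on target RNA spiked into extract and water. Then spike every sample, and treat a negative as inconclusive if its spike stays over two cycles late after dilution or repurification.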